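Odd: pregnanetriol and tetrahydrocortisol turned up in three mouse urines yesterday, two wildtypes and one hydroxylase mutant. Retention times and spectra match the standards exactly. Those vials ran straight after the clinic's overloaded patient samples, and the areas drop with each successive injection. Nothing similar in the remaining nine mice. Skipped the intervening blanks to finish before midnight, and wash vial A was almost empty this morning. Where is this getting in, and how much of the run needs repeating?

This is almost certainly patient carryover from a poorly washed syringe. The falling areas fit, and mice make essentially none of either steroid because their adrenals lack CYP17.

Replace and fill both wash vials, clean or change the syringe, then inject a high standard followed by two blanks containing silylating reagent. If peaks persist, change the liner and septum, then trim the column if necessary.

Repeat those three mice, since shared steroids will be inflated too. If reinjection still shows the peaks after clean blanks, the vials are contaminated, so prepare fresh urine. The other nine can stand if their QCs passed. Tell the clinic, as the overloaded samples need diluting and any patients following them need repeating.

Next time, run mice first and let the blanks run unattended.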